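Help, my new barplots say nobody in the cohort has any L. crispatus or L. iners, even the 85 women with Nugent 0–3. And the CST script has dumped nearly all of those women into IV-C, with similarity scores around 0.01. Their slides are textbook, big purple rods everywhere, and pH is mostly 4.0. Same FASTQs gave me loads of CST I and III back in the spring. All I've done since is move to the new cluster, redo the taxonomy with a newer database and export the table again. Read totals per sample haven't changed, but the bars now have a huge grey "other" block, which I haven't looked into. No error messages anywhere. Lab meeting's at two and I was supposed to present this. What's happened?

Almost certainly the new taxonomy labels no longer match what your scripts expect, and your lactobacilli are sitting in that grey block. A similarity of 0.01 means virtually no overlap with any reference, so those IV-C calls are meaningless. The script just picks the nearest type, however poor the match, which is why there was no error.

Open the exported table, choose one Nugent 0–3 sample, sort by abundance and compare its top few labels with the spring table. That should give you the answer in five minutes.

If you see Lactobacillus with a blank or unclassified species, the new assignment stopped at genus, which is my best bet. The database may lack species labels, the species step may have been skipped, or you may have exported at genus level. Re-export at species level if the names are there. Otherwise, reuse the spring classifier or run a vaginal-specific one such as speciateIT.

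If the species are present but written differently, with an s__ prefix, a space or the full lineage, rename them to match the reference. VALENCIA expects names like Lactobacillus_crispatus, with sampleID and read_count as the first two columns. Both species stayed in Lactobacillus after the 2020 genus split, but check other taxa for renaming too. If the top rows are wholly unassigned or just feature IDs, check the taxonomy join and the database path on the new cluster.

For two o'clock, use the spring table and CST calls, labelled with the old database version. If the ASVs are unchanged, you can also join the spring taxonomy onto today's counts and replot. Copy the old outputs somewhere safe before rerunning anything, and leave today's plots out.

Afterwards, confirm that CST I and III return with high similarities, and make the script stop whenever a large share of reads fails to match the reference names.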